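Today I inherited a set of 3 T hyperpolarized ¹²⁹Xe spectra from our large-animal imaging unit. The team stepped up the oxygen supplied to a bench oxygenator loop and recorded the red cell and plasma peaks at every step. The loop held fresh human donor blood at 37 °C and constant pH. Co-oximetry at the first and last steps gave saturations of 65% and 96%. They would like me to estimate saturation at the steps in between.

These two peaks arise as dissolved xenon moves between plasma and red cells, where its frequency depends on hemoglobin oxygenation. Before converting frequency to saturation, I need to be sure the usual curve fits the material.

It would mislead me in ventilated pigs. Their red cell shift decreases with oxygenation, and limited evidence suggests it drops about 2 ppm more from 40% to 100% inspired oxygen, with hemoglobin already saturated and the membrane peak stationary. For those animals I would need a pig calibration against arterial oxygen pressure.

This loop held human blood, though, and the run covered a range in which saturation was still changing. The established human relationship is the right one, so I expect the shift to rise.

I will fit both peaks and use a human blood calibration with matching temperature and frequency reference. Then I will invert that curve at each step, keeping its nonlinear form and carrying through the fitting uncertainty. After checking the endpoints against the two co-oximeter readings, I can report the intermediate saturations as usual.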